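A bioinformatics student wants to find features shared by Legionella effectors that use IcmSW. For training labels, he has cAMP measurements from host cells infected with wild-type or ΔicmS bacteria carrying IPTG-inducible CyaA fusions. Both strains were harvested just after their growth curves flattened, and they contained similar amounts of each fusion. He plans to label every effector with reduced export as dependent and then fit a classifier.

**Why might the classifier learn the wrong thing?**

Some labels may be false. When growth levels off, ClpAP degrades the coupling protein DotL in cells without IcmS. Delivery then suffers whether or not an effector uses the adaptors. Equal culture age and expression leave this bias intact, since it affects only the mutant.

**How should he obtain sound labels?**

He needs measurements from younger cultures, in which Dot/Icm is already active. Hourly DotL blots will show when the decline begins. Both strains should receive IPTG in early exponential phase and be harvested about 2.5 hours later, in late exponential phase, before that decline. Using a secretion-deficient strain as background, he then calculates (mutant cAMP − background) / (wild-type cAMP − background). The independent control RalF should be close to one, and the dependent control SdeA much lower.

**Could he apply a standard correction to the old values instead?**

No established factor is available. Assaying RalF at both growth phases would estimate the bias in his system, but the labels should come from the earlier harvest.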